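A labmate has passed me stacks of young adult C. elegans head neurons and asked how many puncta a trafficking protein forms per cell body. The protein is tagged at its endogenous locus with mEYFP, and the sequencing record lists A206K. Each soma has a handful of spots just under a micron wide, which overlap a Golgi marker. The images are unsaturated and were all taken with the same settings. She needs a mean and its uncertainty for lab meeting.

Round spots in worm neuronal cell bodies make me check which tag was used. With mNeonGreen I would hesitate, because it can form largely immobile foci unaided, despite being monomeric in vitro. Those are prominent on overexpression and linger at single copy, so lowering the dose or moving the tag may leave them in place. That case calls for a matched tag-only control and a second fluorophore.

Here the tag is mEYFP with A206K confirmed, which stays diffuse by itself even when overexpressed. It is the tag I would have switched to. Expression is native and the spots agree with a compartment marker, so I have no reason to rebuild the strain or delay the count.

I will outline each soma, subtract background and apply one threshold and size range throughout. I will count in three dimensions so that no spot is scored twice, and check a few stacks by eye. Then I will average the cells within each worm and send her the mean across animals with a 95% confidence interval, describing the spots as Golgi-associated puncta.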